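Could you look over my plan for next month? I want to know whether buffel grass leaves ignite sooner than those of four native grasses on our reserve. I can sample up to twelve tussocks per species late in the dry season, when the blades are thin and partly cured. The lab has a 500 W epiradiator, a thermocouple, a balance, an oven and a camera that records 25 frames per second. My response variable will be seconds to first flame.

Most people would start by putting the blades straight on the disc. Yours could then ignite instantly, making all five species look identical regardless of replication. Build in gentler heating from the outset.

1. Secure a platform of 2-mm wire mesh about 1 cm above the disc. Target 370–400 °C at the empty platform, with constant vertical airflow of 0.1 m/s.
2. Cut blades to 2 cm and weigh out 0.2 g per run.
3. Test your most and least ignitable material, since support for these settings is slim. Move the platform up if flaming is immediate, or down if samples just smoulder. Fix that position, and let pilot variance determine tussock numbers.
4. Count frames between placement and flame. Expect about 1–4 s, comfortably longer than loading takes.
5. Run each tussock's leaves both fresh, within 48 hours of sealing, and after at least 48 hours at 70 °C. The difference shows how much of any species gap comes from moisture.

Report the outcome as leaf ignitability, because intact tussocks may burn differently.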